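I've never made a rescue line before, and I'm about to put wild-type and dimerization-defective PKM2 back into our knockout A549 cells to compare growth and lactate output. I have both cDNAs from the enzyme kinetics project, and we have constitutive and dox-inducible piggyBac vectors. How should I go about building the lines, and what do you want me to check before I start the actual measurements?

I'd make dox-inducible pools, which let you match expression if the mutant is less stable and avoid clonal differences in metabolism. Constitutive expression is simpler for long experiments, but harder to match.

1. Clone both cDNAs untagged and sequence the plasmids. If the cells still express Cas9 and guide, silently mutate the target site.
2. Transfect mycoplasma-free knockout cells with wild type, mutant or empty vector, using about 3:1 transposon to transposase. Make two or three independent pools each.
3. Start selection at 48 hours, using a kill-curve dose (often 1 to 2 µg/ml for puromycin). Allow two weeks for unintegrated plasmid to disappear, then freeze stocks.
4. Titrate dox from 10 to 500 ng/ml for 48 to 72 hours in tetracycline-free serum.

Before you measure, I'd like to see:

1. A western showing both proteins near parental levels, with little uninduced expression. Probe PKM1 too, since it can compensate. Run the lysis pellets once as well, since an interface mutant that behaves well when purified may be less soluble in cells.
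2. Staining showing that most cells express.
3. Lysate pyruvate kinase activity restored by wild type.
4. A pilot showing that knockout and parental cells differ in growth or lactate, and wild type closes the gap.

Include dox-treated empty-vector cells at each dose used, because dox itself can slow growth and raise lactate. Refresh it every 48 hours, subtract medium-only lactate and normalize to cell number.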